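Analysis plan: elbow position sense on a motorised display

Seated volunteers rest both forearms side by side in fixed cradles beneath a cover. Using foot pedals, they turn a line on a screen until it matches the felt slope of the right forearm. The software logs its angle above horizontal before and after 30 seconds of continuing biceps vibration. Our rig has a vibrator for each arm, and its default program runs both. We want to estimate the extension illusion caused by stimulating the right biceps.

Left-arm vibration will be treated as an experimental factor. Although the response comes from the feet, the brain appears to compare spindle signals from aligned forearms. The default program could therefore understate the right-only illusion by 2–3°, or about a fifth.

We will cross left vibration, on or off, with the left forearm parallel or rotated outward 90° at unchanged elevation. The right biceps will be vibrated in every trial. Each condition will have at least three randomised repeats, preceded by a three-second contraction of both arms' flexors at 30–50% effort at the test angle. Rests will last until baselines recover.

The illusion is the baseline angle minus the vibrated angle. Within each person and posture, we will subtract the two-arm illusion from the right-only illusion. A repeated-measures posture-by-vibration interaction will test the prediction that this reduction nearly vanishes with rotation. Sample size will target 2°, using pilot variability in the paired differences.

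Because the expected sizes rest on limited evidence, we will estimate them on this display. Right-only and two-arm trials will be reported separately.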